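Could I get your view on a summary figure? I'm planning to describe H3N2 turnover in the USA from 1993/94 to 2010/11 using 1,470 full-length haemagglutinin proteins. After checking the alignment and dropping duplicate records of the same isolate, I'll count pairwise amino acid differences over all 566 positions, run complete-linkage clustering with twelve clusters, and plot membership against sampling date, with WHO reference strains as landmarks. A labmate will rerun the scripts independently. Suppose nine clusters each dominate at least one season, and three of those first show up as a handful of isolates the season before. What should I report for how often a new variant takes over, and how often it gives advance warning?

Your clusters respond to accumulated amino acid differences and to where you cut the tree. Even steady drift with no discrete variants, divided into twelve groups, would produce successive bands through time. Boundaries falling near the end of a season would leave a handful of apparent precursors. Your supposed figure could therefore arise without distinct takeovers, and an independent rerun would reproduce it.

H3N2 does undergo real lineage replacements, so some boundaries are probably natural. However, nothing establishes that there are twelve groups, and the setting directly affects your counts. Six clusters would permit at most five first-time takeovers, while twenty would probably split some dominant groups and create more. The precursors are also assigned using later sequences, so they may not have been recognisable at the time.

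Report that, at a twelve-cluster cut, nine clusters dominated across 18 seasons. Assuming none regained dominance, that means eight replacements, roughly one every two years, with three retrospectively detected a season earlier. Don't present these as natural rates of variant takeover or advance warning. Vary the cut, perhaps from six to twenty, and emphasise transitions that persist and show clear distance gaps. To claim warning, recluster using only the data available each season and count false alarms too.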